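Systems labelled "off" often keep some activity, which abundance or sensitive detection makes significant. For example, a high-copy plasmid built for T7 RNA polymerase can make a protein at above native levels in E. coli lacking that polymerase, possibly because the host's own enzyme transcribes it. Losing the intended route need not close every route.

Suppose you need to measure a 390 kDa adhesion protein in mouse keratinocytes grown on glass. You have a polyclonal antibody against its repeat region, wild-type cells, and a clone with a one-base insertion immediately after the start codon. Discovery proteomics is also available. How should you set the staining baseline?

This clone has likewise lost only its usual route to protein. Ribosomes can probably start at a later ATG, and an antibody against repeats magnifies small amounts. Using the clone as a blank could therefore lower every estimate.

Such edits can leave up to roughly 10% of normal protein, although the evidence is from one gene. Intervening out-of-frame ATGs and undetected peptides do not exclude this.

1. Delete the gene in an independent clone, and verify the locus and the loss of transcript.
2. Stain wild type (W), insertion mutant (M) and null (N) together, without saturating the images.
3. Subtract N as the baseline.
4. Calculate (M − N)/(W − N), and treat any reproducible excess as residual protein.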